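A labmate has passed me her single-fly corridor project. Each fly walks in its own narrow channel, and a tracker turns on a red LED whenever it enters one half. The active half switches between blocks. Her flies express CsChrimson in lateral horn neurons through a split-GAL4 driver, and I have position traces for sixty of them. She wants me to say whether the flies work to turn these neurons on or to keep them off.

My first thought is to compare time on the active side with 50 percent. But entering that side gives a fly visible light as well as stimulation, so this is the same choice that a quadrant arena offers. There, empty split-GAL4 flies carrying the effector can prefer red light. If that holds in our channels, a fly dividing its time equally may be avoiding activation just enough to offset the attraction. Switching sides cannot help, since the attraction follows the LED, and sixty flies only make the biased answer precise.

What I need most is the missing genotype, so my plan starts there.

1. I will cross the two empty hemidrivers, at the same landing sites if possible, to her CsChrimson stock. Ordinary empty GAL4 can lack the attraction and would falsely reassure me. Retinal-free siblings are only a supplement.
2. I will raise fresh experimental flies alongside the controls on the same retinal food, then mix genotypes across channels and sessions at one light setting.
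3. Each fly gets one score, (time lit − time dark) / total time, averaged over both side assignments.
4. The effect is the experimental mean minus the control mean, with standard error √(s₁²/n₁ + s₂²/n₂). Here s is the standard deviation among flies and n counts flies, because each is tested alone.
5. A confidence interval entirely below zero means relative avoidance, and one entirely above means relative approach. I will call the effect negligible only if the interval fits within a margin set in advance.

Evidence for the attraction is sparse and comes from a different apparatus, so our offset could be absent. Plotting both genotypes over time and by day will show me. A hit needs a second driver and imaging of brain and nerve cord, while a null needs a proven driver to verify stimulation. For now, her traces tell me only where the flies spent their time.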